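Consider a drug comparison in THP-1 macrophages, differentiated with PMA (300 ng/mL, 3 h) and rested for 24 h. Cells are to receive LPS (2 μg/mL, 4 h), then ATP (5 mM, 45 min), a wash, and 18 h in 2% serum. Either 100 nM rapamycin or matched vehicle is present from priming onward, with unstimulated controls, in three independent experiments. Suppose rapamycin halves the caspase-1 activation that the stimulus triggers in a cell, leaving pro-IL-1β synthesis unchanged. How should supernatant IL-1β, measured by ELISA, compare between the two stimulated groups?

Mature IL-1β release depends on both the supply of precursor and its cleavage by caspase-1. With synthesis unchanged, halving caspase-1 activation should reduce release, provided the precursor is not exhausted and the sample captures caspase-dependent secretion.

The wash deserves the most thought, because it discards whatever is released during priming and the ATP pulse. Your ELISA will measure only the following 18 h. If vehicle cells emptied their stores or died during the pulse, while rapamycin spared cells to secrete later, the difference could vanish or reverse. That would require ATP to exhaust much of the vehicle culture, however, and THP-1 cells generally respond to ATP less explosively than primed mouse macrophages do. After PMA and this much LPS, survivors should keep making and processing precursor for hours, with rapamycin still present. The wash is therefore likelier to alter the size of the difference than its direction. Precursor leaking from damaged cells could also narrow the gap, although most ELISAs favour the mature form.

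Rapamycin could also lower IL-1β simply by killing cells. To mimic a twofold effect, it would have to remove roughly half of the secreting population. That is unlikely at 100 nM for about a day, since rapamycin is mainly cytostatic and these differentiated cells have largely stopped dividing. Less caspase-1 activation should, if anything, improve survival.

You should expect lower supernatant IL-1β with rapamycin than with vehicle, with both stimulated groups above their unstimulated controls. A fall towards half is a reasonable rough expectation, though cumulative secretion need not track caspase-1 proportionally and the reduction may be smaller. Saving the medium before the wash and assaying it separately will let you report the immediate burst alongside the later release.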